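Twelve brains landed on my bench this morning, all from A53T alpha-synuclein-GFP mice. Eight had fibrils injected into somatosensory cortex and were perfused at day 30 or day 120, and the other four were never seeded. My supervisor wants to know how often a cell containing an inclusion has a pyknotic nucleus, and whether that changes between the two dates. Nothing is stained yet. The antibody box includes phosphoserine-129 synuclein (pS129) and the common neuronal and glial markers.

My first instinct is to accept an inclusion only when pS129 confirms it. But a small set of inclusions in these mice has no pS129, frequently where the nucleus is pyknotic. Since dying cells are scarce at any instant, losing that set could erase much of my numerator. GFP can carry the definition: its inclusions correspond to fibrils under the electron microscope, and free GFP is not appreciably drawn in.

The panel will be DAPI on the 405 laser, native GFP on 488, and pS129 on 640, leaving 561 for NeuN, GFAP or Iba1 in serial sections.

I will tune brightness and size thresholds until the unseeded brains' smooth somata and presynaptic specks no longer pass. Then I will pick fields and mark inclusions blind to pS129. Dense or flame-shaped GFP qualifies even when irregular, and the nucleus will often have lost its green signal.

After tracing each somatic inclusion to a nucleus in three dimensions, I will make independent calls on pyknosis, pS129 and cell class. A cell with no marker goes down as unclassified. I will flag Iba1-associated material, which is usually pS129-negative and might be swallowed debris.

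The figure to report for each animal is pyknotic hosts over all GFP-defined hosts, followed by that ratio within each pS129 group and cell class. Nobody can give me a dependable correction factor, so this split is how I learn the size of the effect.

Extra sections will test the calls, negatives first, using anti-GFP in a second channel, X-34 without DAPI for amyloid, and TUNEL for death.

For the time comparison, I expect roughly half the early hosts to be neurons and most late hosts to be astrocytes, though that expectation comes from a single overexpressing line. Astrocytes far outlast affected neurons, so a quiet day 120 could simply show me the survivors.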